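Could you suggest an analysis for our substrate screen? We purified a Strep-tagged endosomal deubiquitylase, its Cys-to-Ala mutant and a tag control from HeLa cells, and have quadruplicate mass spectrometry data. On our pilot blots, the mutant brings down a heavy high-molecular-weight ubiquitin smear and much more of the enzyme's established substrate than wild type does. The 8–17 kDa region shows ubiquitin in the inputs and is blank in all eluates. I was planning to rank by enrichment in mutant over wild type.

Go ahead with that ranking. It can mislead when a mutant fills up with free ubiquitin and stops binding substrates, but your eluates contain no detectable mono- or di-ubiquitin. Your mutant retains conjugates and a known substrate, so it is working as a trap.

Remove background using the tag control, starting with twofold enrichment at a 5% false discovery rate. Normalise to bait abundance, sort by log2(mutant/wild type), and work down from the highest values. Confirm the leading candidates by reciprocal immunoprecipitation and an in vitro deubiquitylation assay.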